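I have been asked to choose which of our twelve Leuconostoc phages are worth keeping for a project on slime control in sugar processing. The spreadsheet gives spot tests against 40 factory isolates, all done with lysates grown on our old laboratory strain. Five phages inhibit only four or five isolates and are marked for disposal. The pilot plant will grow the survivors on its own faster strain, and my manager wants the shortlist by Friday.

These scores describe lysates that the plant will never use. Changing the producing strain can shift spot range severalfold, conceivably from a tenth of a panel to about seven tenths, so I could be discarding our best candidate. Unchanged genomes, CsCl purification and matching restriction-modification annotations would not reassure me, because none excludes host-dependent DNA modification, the suspected cause.

I will grow each plaque-purified phage on both strains, where permissive, and spot the stocks together at equal titre in triplicate, scoring clear, turbid or absent. For each pair I will calculate Dice similarity, twice the shared positives divided by the sum of both stocks' positives. If time runs short, the completed pairs can suggest the direction and size of the shift for the rest.

Evidence for such large shifts is thin and comes from another species, so ours may barely move. Since spots can clear without replication, finalists also need dilution plating. Friday's shortlist will be provisional, and nothing gets discarded until I have tested it as the plant would grow it.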